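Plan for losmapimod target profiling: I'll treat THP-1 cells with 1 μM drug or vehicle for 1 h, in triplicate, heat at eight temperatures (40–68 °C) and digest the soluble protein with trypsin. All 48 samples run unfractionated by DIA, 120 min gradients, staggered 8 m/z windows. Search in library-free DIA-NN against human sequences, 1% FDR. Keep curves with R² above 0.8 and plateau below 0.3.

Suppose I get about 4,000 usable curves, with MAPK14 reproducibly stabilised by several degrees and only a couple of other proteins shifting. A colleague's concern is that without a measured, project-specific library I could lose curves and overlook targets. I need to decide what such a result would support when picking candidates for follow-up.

That result would support MAPK14 engagement in THP-1 cells and a narrow thermal response among the roughly 4,000 proteins measured. I would take MAPK14 and the other reproducible shifters forward, without building a project-specific library.

For the library to change that choice, it would have to recover many well-quantified proteins that the predicted library misses. DIA-NN predicts spectra and retention times well for human tryptic peptides, and 120 min gradients with staggered 8 m/z windows, once demultiplexed, give it relatively clean data. With match-between-runs enabled, it also builds an empirical library from these 48 runs and searches them again. A fractionated library might add some identifications, but it cannot increase their signal in the unfractionated samples. Those additions would mostly be faint proteins that drop below quantification as they melt, making them the least likely to give usable curves. Drug and vehicle share the same search, so it has no obvious way to create a reproducible shift either.

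About 4,000 curves is reasonable coverage for this design, and stabilisation of losmapimod's known target shows that the drug entered the cells and that the workflow detects engagement. As in any thermal profile, the conclusion covers proteins that were measured and whose stability responds to binding.

I will rank the other candidates by agreement across all three replicates, shift size relative to the scatter between vehicle samples, and support from several unique peptides. Another kinase would be a plausible direct binder, while a p38 partner such as MAPKAPK2 could shift through its association with MAPK14.

The next step is an isothermal dose-response experiment near each candidate's melting temperature, with MAPK14 as the positive control, followed by a purified-protein binding or activity assay for those that hold up.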